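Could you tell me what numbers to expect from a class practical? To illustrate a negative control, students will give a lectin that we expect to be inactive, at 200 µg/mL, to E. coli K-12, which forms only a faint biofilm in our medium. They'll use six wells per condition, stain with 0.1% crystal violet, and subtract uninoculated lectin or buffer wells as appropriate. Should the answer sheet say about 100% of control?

That prediction involves two different blanks, each assumed to hold good once bacteria are growing. Equal samples stay equal only if you take the same amount from both. Where an additive gives background mainly in the absence of cells, its own blank opens a gap between samples that were alike.

So even if the students' two cultures stain identically, darker lectin blanks would put their answer below 100%, and with a faint film perhaps below zero. They would conclude that your negative control is an inhibitor.

I can't give you a figure for this lectin and strain. Some proteins do leave more crystal violet in sterile wells than in cultures, probably by coating plastic that bacteria would otherwise occupy or clear, and subtracting that background gives spurious inhibition.

Run a plate beforehand, and confirm that buffer cultures stain clearly above uninoculated buffer wells. Then rewrite the worksheet so that students graph all four raw averages, subtract the uninoculated buffer value from both cultures, and enter the difference between the two uninoculated groups in a separate box marked "interference". Calculated that way, an inactive lectin should give about 100%, or more if some of its own staining persists in the culture.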